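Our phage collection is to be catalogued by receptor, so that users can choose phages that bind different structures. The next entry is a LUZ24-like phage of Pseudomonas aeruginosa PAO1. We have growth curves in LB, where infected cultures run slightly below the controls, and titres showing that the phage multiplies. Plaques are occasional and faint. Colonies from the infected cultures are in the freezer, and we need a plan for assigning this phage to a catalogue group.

Multiplication without clearing suggests that the frozen survivors are mostly sensitive. Growing PAO1 in LB displays roughly a tenth as much Psl, a receptor for such phages, as in minimal medium.

Before assigning a group, we will compare LB with MOPS acetate medium containing calcium and iron, infecting 10⁵ CFU/mL at one phage per cell. We will choose visible clearing and a low infected-to-control ratio of 24-hour growth curve areas. Precultures, fresh selection, purification and retesting will all use that medium before sequencing. Results vary between laboratories, so our own curves must confirm the choice.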